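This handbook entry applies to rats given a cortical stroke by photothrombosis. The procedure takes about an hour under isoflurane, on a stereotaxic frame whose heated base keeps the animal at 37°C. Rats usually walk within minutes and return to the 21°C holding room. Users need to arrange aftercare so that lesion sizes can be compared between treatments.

1. Keep cages half over a 37°C mat for about six hours. Heat regulation lags behind waking, so unwarmed rats, controls included, can sink to around 34.5°C in roughly 45 minutes.
2. Do not rely on fever for warmth. Even after filament strokes, warmed hypertensive rats generally reach only 37–38°C.
3. Log core temperature every five minutes for 24 hours, extending warming if needed. Cooling can shrink lesions, and two-hour checks can miss it.
4. Pilot this first, because the dip's size is inferred from rats without stroke.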